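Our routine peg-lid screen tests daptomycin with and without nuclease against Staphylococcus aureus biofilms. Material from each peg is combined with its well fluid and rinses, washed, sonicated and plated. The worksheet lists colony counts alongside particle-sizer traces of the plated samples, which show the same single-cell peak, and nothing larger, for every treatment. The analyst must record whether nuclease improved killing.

Subtracting log counts is the normal analysis, but it understates killing when nuclease splits clumps that remain intact in the drug-only sample. Here the traces show single cells throughout, so proceed normally.

1. Subtract the daptomycin-only mean log10 CFU from the combination mean, since colonies represent survivors equally in both.
2. Calculate a confidence interval across independent runs, because pegs on one lid share conditions.
3. Record improved killing if the interval lies wholly below zero. If it spans zero, record no detectable extra killing, as unequal clumping cannot explain the result.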